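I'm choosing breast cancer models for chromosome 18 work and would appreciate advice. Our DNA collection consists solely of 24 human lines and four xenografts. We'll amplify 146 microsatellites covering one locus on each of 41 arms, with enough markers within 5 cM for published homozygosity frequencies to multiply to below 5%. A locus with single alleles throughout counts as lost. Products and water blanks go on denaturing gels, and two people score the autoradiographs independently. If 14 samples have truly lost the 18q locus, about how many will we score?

Let's follow the 18q DNA from a tumor cell that has lost one parental copy. Through passage it may duplicate the surviving copy, but it cannot regain the missing alleles. After extraction, the primers find one allele per marker, and we see one band with its usual stutter.

Could another template join it and hide the loss? In a primary tumor, normal human stroma would supply the missing allele. Our lines have left that stroma behind, and in established xenografts it has largely been replaced by mouse cells, whose DNA generally won't give matching products with human microsatellite primers. We should therefore detect essentially all 14 true losses.

Now let's follow DNA that retains both parental copies. If they happen to match at every marker, their products run together, and without matched normal DNA we call a false loss. The panel holds that chance below 5%, and only the 14 samples retaining the locus are at risk, so we expect fewer than 0.7 extra calls. Nearby markers aren't perfectly independent, but linkage disequilibrium between microsatellites spread over a few centimorgans is usually weak. Even doubling the rate to 10% would add only one or two samples. Testing 41 arms produces some false calls elsewhere without raising the rate at 18q.

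We should score about 14 or 15 of the 28, which is good enough for choosing models. Those calls mean loss of heterozygosity at that locus, so we would add a copy-number measurement only if the work needs reduced dosage.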